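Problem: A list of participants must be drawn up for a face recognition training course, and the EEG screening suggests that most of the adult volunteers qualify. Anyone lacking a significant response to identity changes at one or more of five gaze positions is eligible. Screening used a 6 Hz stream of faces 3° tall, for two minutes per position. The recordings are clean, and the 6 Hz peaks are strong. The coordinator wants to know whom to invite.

A list drawn up now would label many ordinary observers as poor discriminators. Faces this small depress the identity response until only around one adult in seven passes everywhere, even with strong 6 Hz peaks. Suspend the invitations and screen again with faces at least 6.7° tall, beyond which detection barely improves. Keep several gaze positions, and repeat any failed ones before selecting anybody. If the first pass must use a single position, just below the nasion is a sensible, though provisional, choice. Retest those who miss it at other positions.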